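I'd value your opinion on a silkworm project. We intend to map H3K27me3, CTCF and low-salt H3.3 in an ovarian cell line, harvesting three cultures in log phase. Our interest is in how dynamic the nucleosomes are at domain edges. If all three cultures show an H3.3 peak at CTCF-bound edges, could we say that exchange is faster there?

You would be deducing a flow from a stock. Stocks grow when things leave slowly, just as they do when things arrive quickly, and repeating the measurement won't distinguish the two. Immunologists meet this when macrophage counts in a mouse's abdominal cavity look normal despite defective migration, possibly because fewer cells come and fewer go.

For you, the cavity is the domain edge and the cells are H3.3 nucleosomes. If those are seldom displaced, the peak would overstate exchange and might even reverse your conclusion.

I can only suspect this in silkworm. In one Drosophila line, though, averaged H3.3 is high at dCTCF-bound boundaries where directly measured turnover is locally low, for reasons still unproven. At GAGA factor sites both are high, so agreement elsewhere offers no guarantee.

Write "H3.3-enriched" for now. Then metabolically label new histones in your line, and map them with nucleosome density, separating CTCF-bound edges from other CTCF sites. Faster exchange should give more label at the peak than in its flanks, once occupancy is accounted for.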